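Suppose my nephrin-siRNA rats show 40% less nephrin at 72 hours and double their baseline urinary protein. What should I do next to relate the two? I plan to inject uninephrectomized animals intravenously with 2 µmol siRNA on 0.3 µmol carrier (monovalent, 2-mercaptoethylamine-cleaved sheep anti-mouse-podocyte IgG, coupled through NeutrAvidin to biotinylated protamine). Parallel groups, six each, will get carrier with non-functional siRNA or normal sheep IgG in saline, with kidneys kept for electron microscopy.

A rise from baseline needs to be separated from the effects of surgery and injection before you attribute it to nephrin loss. One possibility is that the carrier fixes complement on podocytes, since intact anti-podocyte antibodies can cause proteinuria that way. Half-IgG molecules engage C1q poorly, however, and even if NeutrAvidin clustered them enough to restore some activity, the non-functional siRNA group receives the same carrier at the same dose. For complement alone to explain an excess in the nephrin group, its activation would have to depend on the siRNA sequence, which is implausible. Your design already covers this.

The informative comparison is therefore nephrin siRNA against non-functional siRNA, with the normal IgG group showing the background change after uninephrectomy. Express urinary protein as a protein-to-creatinine ratio or timed excretion, and compare each animal's change from baseline across the groups. Then plot that change against the same animal's glomerular nephrin at 72 hours, marking the groups separately. With six rats per group, a within-group trend would be supportive, but its absence would mean little. Measure foot process width and slit diaphragm frequency on coded electron micrographs, remembering that a modest leak can occur without obvious effacement.

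Your next step is to run those comparisons as planned. If nephrin falls and protein excretion rises relative to the carrier control, you can reasonably conclude that partial nephrin knockdown increases urinary protein loss.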